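Asking "up or down?" is meant to measure how well listeners hear a pitch glide's direction. However, they answer partly by overall height, so steep falls that reach high pitches get called rising, and thresholds are distorted.

The blood marker CTX is meant to report bone breakdown. In mice with abnormally dense bones it can read high although the bone-dissolving cells barely work, probably because there are so many. In each case, a second quantity appears to push up the reading.

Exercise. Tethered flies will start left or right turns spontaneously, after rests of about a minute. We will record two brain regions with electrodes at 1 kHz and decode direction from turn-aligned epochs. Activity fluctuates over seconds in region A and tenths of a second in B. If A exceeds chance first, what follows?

Solution. The regions differ in a trait that enters the score, which favours whichever has more of it. Like pitch height, and probably cell number, slowness adds to the reading: a slow state found at the turn was already there earlier. Region A could thus be wrongly named the source of the decision.

Nothing about decision order follows. Alignment can produce a ramp that tracks relaxation time without any ability to forecast. Instead, cut past-only windows on a regular clock throughout the rests, and test held-out prediction at natural outcome frequencies. Judge aligned curves against simulations with each region's dynamics and randomly gated turns, a null that label permutation cannot provide. Credit A with prediction only where the forward test succeeds.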